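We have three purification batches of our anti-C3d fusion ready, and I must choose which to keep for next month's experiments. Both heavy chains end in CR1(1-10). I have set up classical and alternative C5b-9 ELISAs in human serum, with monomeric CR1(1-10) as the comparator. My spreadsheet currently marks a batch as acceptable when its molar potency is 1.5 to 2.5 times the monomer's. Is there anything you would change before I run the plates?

Yes, replace that window with one for each pathway. An intact fusion of this design should be about twice as potent as the monomer in the classical assay, but about 6 to 12 times as potent in the alternative assay. The extra gain probably comes from both units binding clustered C3b. Your spreadsheet could discard your best batch and keep one that has lost a unit.

Run both proteins on each plate at the same serum dilution, covering both plateaus. Calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein. Accept about 4-15 for the alternative pathway and 1-3 for the classical. These are starting judgments, so replace them once you have independent runs of verified batches, using mean log R plus or minus three standard deviations.

Check any batch with an alternative R of 1-3 for clipping, even if its classical result passes. Two low ratios suggest inactivation or overestimated concentration. For ratios above range, examine the reference, the concentrations and aggregation. Confirm your choice by hemolysis, and test C3d binding separately.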